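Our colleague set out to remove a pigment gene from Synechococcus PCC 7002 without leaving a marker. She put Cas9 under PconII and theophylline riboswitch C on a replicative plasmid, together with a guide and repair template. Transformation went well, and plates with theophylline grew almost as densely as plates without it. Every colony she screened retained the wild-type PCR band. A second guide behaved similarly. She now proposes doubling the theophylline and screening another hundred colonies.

I would rebuild the expression cassette before screening further. Good transformation shows only that background Cas9 is tolerable. Little killing with two guides suggests insufficient cutting, although she should sequence recovered plasmids to exclude escape mutations. This organism has multiple chromosomes, and uncut copies preserve the wild-type allele. Extra theophylline is unlikely to rescue such weak parts and can reduce survival.

She should place Cas9 after Ptrc, its 5′ UTR, the constant region and riboswitch B. That combines strong transcription with tight control, whereas C leaks despite its low output.

Next, she should select without inducer and plate fivefold dilutions with and without 0.25 mM theophylline, alongside a control that expresses no Cas9. Success means many uninduced transformants, heavy induced killing and survivors lacking the wild-type band. Mixed colonies go back onto inducer.

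These parts have limited support, from Synechocystis, so she should compare old and new constructs by multiplying surviving fraction by edited fraction. PnrsB driving LVA-tagged MazF can then select for plasmid loss, provided she verifies nickel regulation in this host.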